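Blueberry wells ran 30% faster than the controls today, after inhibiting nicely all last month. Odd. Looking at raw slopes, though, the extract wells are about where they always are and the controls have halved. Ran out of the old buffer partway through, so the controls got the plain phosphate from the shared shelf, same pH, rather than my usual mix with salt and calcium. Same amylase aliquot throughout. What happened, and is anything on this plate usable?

Your controls almost certainly slowed because the plain phosphate lacked chloride, which activates mammalian α-amylase. Missing calcium may have contributed, since it stabilises the enzyme. Assuming the extract wells got your usual buffer, the numbers fit nicely: 1.3 times a halved control is 0.65 of the normal rate, so the blueberry is still giving about 35% inhibition.

That figure is fine as a notebook estimate, but I wouldn't report it or pool it with last month's results, because it relies on a historical control. Check whether any control wells were filled before the old buffer ran out. If so, you can recalculate against those. Otherwise, you can still compare raw slopes among extract wells that shared the usual buffer, but percentage inhibition and IC50 values need a repeat.

Make a fresh batch of your usual buffer and rerun with it in every well. To confirm the cause on the same plate, add triplicate enzyme controls in shelf phosphate alone, with your usual NaCl, and with both NaCl and calcium. I would expect salt to restore most of the rate. If recovery needs calcium too, the enzyme was probably losing stability during dilution or preincubation. If neither helps, measure the shared bottle's pH and suspect its preparation or contamination. Should the controls stay slow even in your own fresh buffer, thaw a new enzyme aliquot.

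When you make the buffer, add the calcium last, from a dilute stock with stirring, because calcium phosphate precipitates easily. Setting aside enough for the whole plate plus 20% before you start will save another midway switch.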